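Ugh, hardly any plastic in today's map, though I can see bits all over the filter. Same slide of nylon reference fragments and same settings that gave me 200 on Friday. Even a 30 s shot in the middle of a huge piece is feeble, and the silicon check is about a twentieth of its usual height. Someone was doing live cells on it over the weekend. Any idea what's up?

My best bet is that the laser was turned down for the cells, or a neutral density filter was left in. With silicon down twentyfold too, the fault is in the instrument, and a manual attenuator wouldn't be reset by loading your method.

Ask the weekend user what they changed, and measure the power at the sample if you have a meter. Low power points to the laser or delivery path, while normal power points to focus or collection. Then work through these, repeating the silicon check after each change:

1. The power may still be reduced. Check the filter wheel, any manual attenuator and the laser's own controller, and restore Friday's values. A 5% setting would fit nicely. Confirm that the usual laser is selected too.

2. The objective may be wrong or dirty. Look for an immersion lens left in place, a correction collar set for a coverslip, or oil or dried medium on your dry lens. A hazy camera image supports this, and good silicon counts through another objective, compared with its usual value, confirm it. Clean with lens tissue and the maker's approved solvent.

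3. The collection path may have been changed. A smaller pinhole or slit, a different grating or a partly seated beamsplitter can all cost you signal. Compare today's file metadata with Friday's, then check the manual selectors and detector gain.

4. The alignment may have been knocked. Suspect this if the spot is off the crosshair, looks lopsided as you defocus, or gives its best signal away from visual focus. Run the automatic alignment if there is one.

If none of that helps, send both silicon spectra and the power reading to the instrument manager or service engineer, and leave the laser enclosure closed.

Once silicon is back near its usual height at 520.7 cm⁻¹, rerun the nylon and expect about 200. Exclude today's map, and repeat anything else measured since the weekend.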